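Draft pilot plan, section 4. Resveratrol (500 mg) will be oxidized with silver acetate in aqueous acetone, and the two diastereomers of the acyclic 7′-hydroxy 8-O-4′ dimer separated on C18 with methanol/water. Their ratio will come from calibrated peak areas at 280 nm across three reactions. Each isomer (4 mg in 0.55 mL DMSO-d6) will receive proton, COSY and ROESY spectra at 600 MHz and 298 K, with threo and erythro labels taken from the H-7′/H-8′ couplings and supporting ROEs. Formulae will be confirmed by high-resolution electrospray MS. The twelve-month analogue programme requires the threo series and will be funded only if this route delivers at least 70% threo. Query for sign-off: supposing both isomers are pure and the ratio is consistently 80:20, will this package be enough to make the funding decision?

An 80:20 ratio passes if the major isomer is threo and fails badly if it is erythro, so both the number and the label must hold. Calibration deals with unequal absorbance, and three consistent reactions make a ten-point margin credible. Mass spectrometry confirms the formulae but cannot distinguish diastereomers. Everything therefore rests on the NMR assignment.

The familiar rule gives threo the larger H-7′/H-8′ coupling, typically 7 to 8 Hz against 3 to 5 Hz. It works when the 7′ hydroxyl bonds to the neighbouring ether oxygen and biases rotation about the central bond, as it does in chloroform. In my tube, that hydroxyl is surrounded by DMSO, a much stronger acceptor. Once bonded to solvent, it no longer holds the chain, and each isomer can sample several rotamers. The averaged couplings could converge or even change order, particularly with an aryl group on each carbon.

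Would the ROEs rescue me? They average over the same unknown populations and overweight brief close contacts, so they are not independent confirmation. Having both isomers pure shows me how they differ without establishing which is which. An acetonide would be attractive, but this dimer lacks the second aliphatic hydroxyl needed to form one.

I could restore the internal hydrogen bond by changing solvent. The free polyphenol will probably dissolve poorly in chloroform, but mild methylation of the phenols should fix that without touching either stereocentre. That costs days, against twelve months potentially spent on the wrong series.

I will not sign off the package as written. I am confident that it leaves the assignment insecure, though the labels might prove correct. I will have both isomers methylated at the phenols, leaving the 7′ hydroxyl free, and compared in dry CDCl3, and approve funding only if the couplings separate clearly and the major isomer has the threo value.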